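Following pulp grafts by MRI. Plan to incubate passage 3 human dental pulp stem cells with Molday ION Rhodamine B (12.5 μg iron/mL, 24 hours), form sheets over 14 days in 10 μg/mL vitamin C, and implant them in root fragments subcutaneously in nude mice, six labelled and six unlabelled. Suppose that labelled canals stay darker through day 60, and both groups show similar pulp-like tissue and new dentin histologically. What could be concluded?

Let's start with what the iron does besides darkening the image. It could alter differentiation, particularly as vitamin C can reduce iron released in lysosomes and promote oxidative stress. But we have a modest dose of coated particles, only about 57 µM ascorbate, and cell division diluting the load. An effect large enough to matter should leave us with poorer sheets or less pulp and dentin than in the unlabelled group. We see similar tissue, so a major effect is unlikely, although a subtle one could escape six grafts.

Then we ask who holds the iron at day 60. Particles remain magnetic after their cell dies, and nude mice have macrophages that can take them up. In a confined canal, retained iron could keep the image dark despite substantial cell loss, and rhodamine would share that ambiguity. The new tissue is encouraging evidence of engraftment, but darkness cannot count survivors.

We can conclude that this labelling marks the graft site on MRI for at least 60 days without evidently impairing pulp-like tissue or dentin formation. To claim further that the signal comes from living human cells, or that they made the dentin, we would stain the sections for a human-specific marker alongside Prussian blue and a mouse macrophage marker.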